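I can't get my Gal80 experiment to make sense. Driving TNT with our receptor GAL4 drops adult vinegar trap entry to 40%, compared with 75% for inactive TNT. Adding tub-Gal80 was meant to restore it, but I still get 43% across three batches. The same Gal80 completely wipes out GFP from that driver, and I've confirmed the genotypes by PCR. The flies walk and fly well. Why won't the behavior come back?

My best bet is that the UAS-TNT line causes the defect without any help from GAL4. Gal80 blocks GAL4, so it can't stop leaky toxin expression or undo an insertion or background effect. Inactive TNT won't control for these, since it is a separate insertion and any leak from it is harmless.

The quickest test is to cross UAS-TNT to the background strain of your driver and trap the heterozygous offspring. Run them alongside your three existing genotypes, driver alone and Gal80 alone, with about ten traps each over several days. Match age, sex and starvation time, and use mothers from the same stock where possible.

If TNT alone gives about 40%, you have found the source. Backcross it into your control background for five or six generations and retest. Recovery points to background, while a persistent defect suggests leak or the insertion site. It is often faster to switch to an independent TNT insertion or Kir2.1, checking first that it behaves normally without a driver.

If TNT alone is near 75%, look at Gal80 alone. A low score there means that chromosome has its own effect, so try another tub-Gal80 insertion. If both are normal, incomplete suppression becomes the likeliest cause, because TNT is an enzyme and can work at expression levels too low to see with GFP. Antibody staining for GFP in flies carrying the driver, TNT and Gal80 may reveal residual expression, although a blank won't exclude it. A second copy of Gal80 is the more direct test.

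If it remains ambiguous, use UAS-shibire-ts and compare the same genotype at about 22 and 31 °C, with both parental controls at each temperature. A short T-maze assay suits this better than hours in a warm trap. Until you get a rescue or a second effector agrees, hold off on attributing the drop to your receptor neurons.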